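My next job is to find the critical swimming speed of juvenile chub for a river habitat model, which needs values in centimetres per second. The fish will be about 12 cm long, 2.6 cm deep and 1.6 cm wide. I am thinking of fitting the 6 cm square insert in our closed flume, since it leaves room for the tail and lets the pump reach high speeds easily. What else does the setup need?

A critical speed comes from making a fish hold station in an enclosed current that rises in steps until it tires, so the number reflects the enclosure as well as the animal. My chub have a cross-section of π × 2.6 × 1.6 / 4, about 3.3 cm², and would block 9% of the insert.

That meets the usual 10% rule. Yet juvenile grass carp score nearly a quarter lower at 9% than at 2%, even with ample tail room, and the Bell–Terhune correction returns only about a fifth of the loss. I don't know that chub do the same, but the model would inherit any such error.

Dividing 3.3 by 0.02 gives 165 cm², so I want a section 13 cm square and six body lengths, or 72 cm, long. It will take nearly five times the pump flow.

If I can't have that for every trial, I could randomly split size-matched chub between it and an equally long 9 cm square, about 4%, keeping the smaller only if the confidence interval excludes an important gap in corrected speed. I will request the 13 cm section, with straightened, even flow.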